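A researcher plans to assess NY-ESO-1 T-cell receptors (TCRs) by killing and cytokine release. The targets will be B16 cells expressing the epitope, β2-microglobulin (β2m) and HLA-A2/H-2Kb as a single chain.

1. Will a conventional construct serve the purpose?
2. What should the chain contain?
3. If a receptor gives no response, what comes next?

1. Convention pairs mouse β2m with Y84A or a disulfide trap, and in this system both versions go unrecognized by T cells that readily kill peptide-pulsed targets. A good receptor therefore looks inactive. The cause is unknown, with a disturbed complex and poor expression both possible.

2. Join, in order, the human β2m leader, the epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored heavy chain. That chain combines HLA-A2 α1 and α2 with H-2Kb α3, retains Y84 and carries H74L, in mature numbering. This design triggers specific killing and cytokine release. Adopt all of it, because the contribution of each feature isn't established, and make an irrelevant-epitope counterpart as a control.

3. Test the same T cells in parallel on the trimer line and on B16 expressing the untethered hybrid, pulsed with 10 µM NY-ESO-1 C9A peptide. Pretreat both with IFN-γ and use two T cells per target. When specific killing is confined to the pulsed cells, keep the receptor and troubleshoot the trimer.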